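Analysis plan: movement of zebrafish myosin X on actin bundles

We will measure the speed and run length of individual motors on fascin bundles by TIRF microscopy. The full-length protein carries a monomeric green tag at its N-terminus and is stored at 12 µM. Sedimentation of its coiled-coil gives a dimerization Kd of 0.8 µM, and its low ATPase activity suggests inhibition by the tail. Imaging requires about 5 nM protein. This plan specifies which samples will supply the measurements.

The primary sample will be native protein, without cargo, diluted from the 12 µM stock immediately before loading. Every chamber will be prepared in advance and receive its own dilution.

Equilibrium predicts that 83% of chains are paired in the stock and about 1% at 5 nM. We will not use the second figure to predict run counts, because it applies only after the stock's dimers have had time to separate. Kd does not tell us that time. Tail inhibition is also no reason to exclude the sample, since an active minority is enough.

Movies will be collected at 5–10 frames per second for a few minutes. We will plot runs per micrometre of actin per minute against time since dilution, using unbleached fields, and take speeds and run lengths from the productive interval. A matched sample will stand diluted for an hour before loading. Fewer runs there would support dimer carryover.

Slow dissociation remains unproven, and the zebrafish protein may behave differently. We will consider a forced dimer if promptly loaded samples fail.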